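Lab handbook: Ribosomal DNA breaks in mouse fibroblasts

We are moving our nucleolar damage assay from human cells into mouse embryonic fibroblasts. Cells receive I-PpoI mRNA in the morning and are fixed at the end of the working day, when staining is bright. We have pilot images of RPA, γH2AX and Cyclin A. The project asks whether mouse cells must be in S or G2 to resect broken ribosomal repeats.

The pilot cells spent a whole working day with the nuclease before anyone looked. In human cells, nucleolar RPA is largely restricted to S/G2 for 2 hours but reaches G1 from about 4 hours, so an evening sample may miss the difference. Those timings rest on limited human cell imaging, and we must locate the mouse window ourselves.

1. Fix coverslips 0, 1, 2, 4 and 6 hours after adding mRNA. This step matters most, because late images cannot reveal which cells responded first.
2. Classify cells by Cyclin A, then compare early γH2AX and, where possible, nuclease staining. A G1 cell without RPA is informative only if its rDNA was cut.
3. Set the RPA threshold on cells given catalytically dead I-PpoI, since these show the background from transfection and staining.
4. Include foci in the nucleolar interior and at the rim. RPA can appear before caps form, and a cap alone does not prove resection.
5. At each time, calculate RPA-positive damaged cells / all damaged cells for each group, and draw both curves. This keeps untransfected cells from diluting the result.
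6. Make the main comparison at the first time when both groups are clearly damaged and S/G2 RPA exceeds background. Expect 1–2 hours only provisionally. Waiting for brighter staining gives G1 time to catch up.
7. Check for RPA2 Ser4/Ser8 phosphorylation and for reduced foci after MRE11 inhibition or CtIP depletion, because RPA also binds single-stranded DNA from other sources.
8. Describe early and late results separately. Curves that split and then meet mean that prompt resection depends on stage, while G1 resection follows prolonged exposure. Persistent breaks from repeated cutting are a possible cause, but these curves cannot distinguish that from inherently slow processing in G1.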